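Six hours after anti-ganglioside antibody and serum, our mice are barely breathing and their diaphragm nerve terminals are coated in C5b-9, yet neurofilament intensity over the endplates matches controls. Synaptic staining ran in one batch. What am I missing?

My best bet is that the neurofilament has fragmented but stayed in place. The pieces still stain, so intensity can count damaged terminals as preserved. Whether it fragments or clears may vary with antibody, dose and timing, so compare your injured and control images first. I would check these in order:

1. Score shape in unsaturated confocal stacks, following apparent breaks through the planes and ignoring preterminal axons. Select at least 100 endplates per mouse by bungarotoxin alone and classify them, blind, as normal (continuous branches), fragmented (however bright) or absent. Report all three, with percentage normal per mouse as your primary outcome. Uninjured controls should score overwhelmingly normal.
2. Your secondary may be detecting the injected antibody. If both that and the neurofilament primary are mouse antibodies, deposits on the terminal can replace lost signal. Use rabbit or chicken anti-neurofilament with a cross-adsorbed secondary.
3. Bright C5b-9 may be bleeding through. Image a C5b-9-only section with your neurofilament settings, and scan sequentially if it shows.
4. The terminals may have failed with their neurofilament intact. Complement pores let in calcium and can block transmission before calpain degrades the cytoskeleton.

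The quickest test for false signal is to omit only the neurofilament primary on diaphragm from an affected mouse, because control tissue lacks the deposits. Any remaining endplate signal points to the second or third cause.

If the branches really are intact, compare nerve-evoked with directly evoked contraction and examine the terminals by electron microscopy. Mice breathing this poorly have reached a humane endpoint, so avoid extending the time course.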